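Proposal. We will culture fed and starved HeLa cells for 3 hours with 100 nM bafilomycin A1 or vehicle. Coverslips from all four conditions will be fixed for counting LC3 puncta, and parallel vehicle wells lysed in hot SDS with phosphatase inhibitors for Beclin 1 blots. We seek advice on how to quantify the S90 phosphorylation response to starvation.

Review. Phosphate loss during harvest is a common concern, but your lysis conditions cover it. I also paused over the pairing of a pathway blocker with an upstream readout, since cells can respond to a blocker and leave the controls already stimulated. Bafilomycin at this dose and duration raises phospho-S90 in fed cells, probably through oxidative stress, so a treated reference can understate starvation's effect.

That requires the blotted cells to have received the drug. Yours come from vehicle wells, which are exactly the conditions in which fed cells provide a valid baseline.

The ordinary calculation is therefore right, and you need no additional arm. Run fed and starved lysates on the same gel, and divide each phospho-S90 signal by total Beclin 1. Report the starved value over the fed value for each independent experiment.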